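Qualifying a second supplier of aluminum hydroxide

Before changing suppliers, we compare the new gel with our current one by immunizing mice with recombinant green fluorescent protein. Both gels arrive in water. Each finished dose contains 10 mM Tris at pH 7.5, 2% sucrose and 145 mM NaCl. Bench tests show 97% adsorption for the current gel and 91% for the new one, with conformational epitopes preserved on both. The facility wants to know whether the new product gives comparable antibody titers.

Use the standard side-by-side comparison with the existing recipe. A buffer can make aluminum hydroxide look misleadingly weak when it leaves the finished dose almost free of salt, and a good adsorption result will not reveal this. These doses contain 145 mM NaCl after the gel has been added, so that problem is absent and no buffer screen is called for.

1. Prepare both gels to the stated final composition, so that the supplier is the only variable. Enter the ionic strength on the batch record as I = ½Σcz², with c the concentration and z the charge of each ion. NaCl provides 145 mM, and Tris brings the total to a little over 150 mM.

2. Match the doses by mass of aluminum. Suppliers may express gel strength differently, so equal volumes need not deliver equal amounts.

3. Record adsorption and epitope results for each preparation. Both products currently pass. The gap between 97% and 91% is no reason to prefer either, because adsorption does not rank potency.

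4. Apply identical mixing and holding times, and note particle size or settling. This helps distinguish a product difference from inconsistent handling. No particular size is required.

5. Define an acceptable titer ratio in advance, and size the groups accordingly. A nonsignificant difference alone does not demonstrate that two products are comparable.

6. Randomize mice to each gel at about three antigen doses covering a hundredfold range. Lower doses can expose a difference that a saturating dose would hide. Include antigen alone to confirm that each gel enhances the response.

7. Measure specific IgG after every immunization, since agreement at one bleed does not guarantee agreement at the next. Approve the new supplier if the confidence intervals for the geometric mean titer ratios fall within the preset limits, and keep the same buffer for routine use.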